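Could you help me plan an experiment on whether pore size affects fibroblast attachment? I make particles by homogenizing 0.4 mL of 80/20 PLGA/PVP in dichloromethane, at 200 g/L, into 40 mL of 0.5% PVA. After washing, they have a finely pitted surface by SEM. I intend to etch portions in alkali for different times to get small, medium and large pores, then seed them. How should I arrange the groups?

Pore size in these particles peaks within a narrow band of oil-to-water ratios, about 2–2.5% v/v for an 80/20 blend. You are at 1%, where pores stay mainly submicron even after etching, so your three groups could end up much alike.

First, raise the polymer solution to 0.8 mL per 40 mL bath. This deliberately exceeds the estimated dichloromethane saturation of 1–1.5%. Avoid being more generous, because pores become small or vanish from about 1.2 mL.

Second, confirm the band in your hands, since support for it is limited. Prepare batches with 0.6, 0.8, 1.0 and 1.2 mL, and measure pores on several particles from each.

Third, hold the ratio at 2% and create your groups by varying the blend. Expect pores of several microns at 70/30 PLGA/PVP and ten or more at 40/60. Your present particles can serve as the submicron group.

Finally, sieve all groups alike, verify PVP removal by FTIR, and seed them. Compare cells per particle against the pore size you actually measured.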